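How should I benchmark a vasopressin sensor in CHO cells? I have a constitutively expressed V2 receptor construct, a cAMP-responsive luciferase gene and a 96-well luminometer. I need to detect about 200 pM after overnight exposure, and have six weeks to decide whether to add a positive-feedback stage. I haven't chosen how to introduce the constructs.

That last choice matters, because you will infer a circuit's sensitivity from thousands of cells read together. If they hold very different numbers of its genes, the resulting mix of receptor levels and backgrounds can probably displace the curve.

Angiotensin II sensors in HEK-293T cells can look over a hundred times less sensitive after transient co-transfection than with the receptor integrated. The evidence is narrow, so for V2 in CHO this is only a suspicion, but the cost would be weeks spent on needless feedback.

Integrate at least the receptor before deciding, and don't assume that tuning plasmid amounts will substitute. Use a selectable Sleeping Beauty transposon and allow roughly ten days at an antibiotic dose that kills untransfected CHO cells. Compare full dose-response curves from the pool, transient cells and receptor-free cells, matching reporter, medium and timing. The EC50s should show whether your sensor shifts. Add feedback only if stable cells cannot give a graded signal above background around 200 pM.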